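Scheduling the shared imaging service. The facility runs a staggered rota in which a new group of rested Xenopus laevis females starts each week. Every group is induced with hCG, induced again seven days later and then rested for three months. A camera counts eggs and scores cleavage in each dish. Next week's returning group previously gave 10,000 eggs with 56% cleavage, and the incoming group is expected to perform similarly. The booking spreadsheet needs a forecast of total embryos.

Half of each week's females are on their second induction, so a single cleavage rate for the whole rota would probably overbook the service.

1. Tag each dish by female and induction number, because pooled camera counts hide both group differences and failed clutches.
2. Enter 10,000 eggs for each group. Returning females lay about as many as before, since their ovaries hold oocytes at all stages.
3. Apply 0.65 to the returning group's cleavage only, as fertilisability is the likelier loss. Forecast 10,000 × 0.56 × 0.65 = 3,640 embryos from them and 5,600 from the newcomers. Offer about 9,200 instead of 11,200.
4. For an order of E embryos from returning females, load E / 0.364 eggs. Read the first images promptly so that shortages can be made up.
5. Share sperm between groups, so that the newcomers reveal bad days.
6. Update 0.65 from several cycles of mean second-induction cleavage divided by mean first-induction cleavage. The reduction is less secure than the equal yield.
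7. Keep the rota within its ethical approval, because re-induction temporarily increases stress.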